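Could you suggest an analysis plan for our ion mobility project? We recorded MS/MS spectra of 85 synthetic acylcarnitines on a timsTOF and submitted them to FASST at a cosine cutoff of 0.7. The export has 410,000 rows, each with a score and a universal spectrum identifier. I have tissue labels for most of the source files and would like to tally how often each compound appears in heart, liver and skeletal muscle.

Rescore every hit against its original spectrum before tallying anything. FASST compares simplified spectra, which can hide conflicting peaks, so its score only nominates candidates.

Fetch the unfiltered peaks by identifier, setting aside failed retrievals. Pair peaks one-to-one within 0.02 Da and calculate cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²) from consistently scaled intensities. Only pairs enter the numerator, but all peaks enter the denominator. Count hits above 0.7 with at least three matched ions.

Acylcarnitines share dominant fragments, so most rows could disappear, which occasional mirror plots cannot fix. Measure the loss for each compound.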